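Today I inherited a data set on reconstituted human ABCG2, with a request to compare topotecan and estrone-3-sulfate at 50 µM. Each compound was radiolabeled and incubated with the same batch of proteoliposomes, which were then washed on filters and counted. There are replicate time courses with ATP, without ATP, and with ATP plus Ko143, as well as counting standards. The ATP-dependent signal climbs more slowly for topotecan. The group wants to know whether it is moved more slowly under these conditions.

Before calculating anything, I should be clear about what a low topotecan signal means. It can mislead when the signal is ATP hydrolysis. Empty transporters contribute to that rate, and in nanodiscs they run fast enough that loading them with topotecan lowers the total, making a substrate resemble a blocker.

These counts, however, come from the compound retained in vesicles. An empty transporter can burn ATP without adding any label to the filter, and both compounds were tested on one preparation. I can analyze this as an ordinary uptake experiment.

1. I will convert counts to picomoles using each compound's own standard. This is the step most likely to change the answer, because different specific activities make raw counts incomparable.
2. I will subtract the matching ATP-free value at each time, which accounts for passive entry and for sticking to lipid or filter.
3. I will check that Ko143 brings uptake close to that background, so that I can assign the remainder to ABCG2.
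4. I will fit a line to the early, linear portion of each replicate. Later points can flatten as compound accumulates and leaks back out.
5. I will divide each slope by the amount of protein. The shared batch means that transporter orientation is the same for both compounds and cancels in their ratio.
6. I will report both rates and their ratio with the spread among replicates, noting that they come from one reconstitution.

If the converted topotecan slope is lower by more than the uncertainty, I will say that its net transport is slower at 50 µM in these liposomes. A single concentration cannot separate affinity from maximum rate, but the group has not asked for that. The data already in hand are enough to answer their question.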